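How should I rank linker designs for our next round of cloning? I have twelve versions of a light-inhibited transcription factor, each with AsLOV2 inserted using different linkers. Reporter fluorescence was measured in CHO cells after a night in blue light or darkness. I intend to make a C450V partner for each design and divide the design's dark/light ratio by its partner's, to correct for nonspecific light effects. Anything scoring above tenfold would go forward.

Dividing by C450V assumes that it cannot switch, but overnight it may still respond about twentyfold. That would shrink a real hundredfold switch to fivefold, and you would discard it. Make Q513L partners instead (full-length phototropin numbering), which disrupt signal relay from the flavin. Findings differ between labs and fusions, so check each under your actual exposure. Its background-subtracted dark/light ratio should be near one, with output resembling its unlit parent's. Then rank the designs by their own background-subtracted ratios, using the validated partners to rule out nonspecific effects.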